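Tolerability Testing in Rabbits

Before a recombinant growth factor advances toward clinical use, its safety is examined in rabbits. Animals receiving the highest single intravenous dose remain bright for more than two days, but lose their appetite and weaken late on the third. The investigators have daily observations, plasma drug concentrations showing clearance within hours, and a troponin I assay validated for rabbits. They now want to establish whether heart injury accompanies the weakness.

Collect ear blood at about 24 and 48 hours, while the rabbits still seem well, and add 6–8 hours if feasible. Sample vehicle controls in the same way at each time. Once those collections are secured, add one at 72 hours or at the humane endpoint, whichever comes first.

Pairing peak exposure with the onset of weakness is less dependable. Damage may take hours to start, and leakage can continue long after a drug has cleared. In mice, markers can then return to normal by the time illness appears, even though the heart remains damaged. Some laboratories see troponin fall after 36 hours, while others find it clearly raised at 48. Rabbits can run later, peaking at 48 hours or rising through 72, which justifies the extra sample.

Light microscopy may reveal necrosis in rabbits at 72 hours, but a clean section neither cancels raised troponin nor makes up for missed collections. Because the evidence is sparse and mixed, verify the timing with your own time course, and state the sampled hours alongside any negative result.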